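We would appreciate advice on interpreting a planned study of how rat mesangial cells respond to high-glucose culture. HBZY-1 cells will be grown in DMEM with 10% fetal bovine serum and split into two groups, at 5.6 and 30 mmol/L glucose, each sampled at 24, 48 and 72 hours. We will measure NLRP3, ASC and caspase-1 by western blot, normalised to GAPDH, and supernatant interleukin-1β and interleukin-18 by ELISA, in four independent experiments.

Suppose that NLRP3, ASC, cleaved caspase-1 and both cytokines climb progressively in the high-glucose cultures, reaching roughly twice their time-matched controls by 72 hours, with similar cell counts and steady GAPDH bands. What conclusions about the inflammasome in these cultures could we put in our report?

The added glucose is an osmolyte as well as a fuel, so I would start there. An extra 24.4 mmol/L raises osmolality by roughly 7–8%. Hypertonicity can activate NLRP3, but that generally takes considerably larger steps, and cells restore their volume quickly after one this small. It would have to supply most of a doubling that builds over three days to displace a metabolic explanation, which I think unlikely. It is also part of the high-glucose condition you set out to study, so it bears on why the cells respond without undermining the finding that they do.

Serum and glucose stock can carry endotoxin, which primes NLRP3. Serum, base medium and plastic are shared between groups, however, and your time-matched controls cover them along with culture ageing. Only the extra glucose differs, and a cell-culture-grade stock is unlikely to contribute enough endotoxin to matter.

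Glucose could also shift your denominators, since GAPDH is glycolytic and extra cells would release extra cytokine. Steady GAPDH bands at equal protein loading and similar cell counts answer both concerns. The ELISAs may detect some precursor from leaking cells, but the parallel rise in cleaved caspase-1 gives separate evidence of processing.

You can report that culture in 30 mmol/L glucose progressively increases NLRP3 and ASC expression, caspase-1 cleavage and release of IL-1β and IL-18 in HBZY-1 cells, to about twice control levels at 72 hours. Together these support both upregulation and activation of the inflammasome pathway, with NLRP3 the likely sensor. Describe this as a response to high-glucose culture and note that osmolality was not matched. To claim it is independent of osmolality, add 5.6 mmol/L glucose plus 24.4 mmol/L mannitol, which I would expect to stay near control. To claim that the processing depends on NLRP3, add MCC950 or a knockdown.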